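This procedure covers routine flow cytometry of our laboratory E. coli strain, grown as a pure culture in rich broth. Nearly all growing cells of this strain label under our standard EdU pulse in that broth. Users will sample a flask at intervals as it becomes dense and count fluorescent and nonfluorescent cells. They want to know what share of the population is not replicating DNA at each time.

Unlabeled cells are hard to interpret in fecal communities. Mouse fecal bacteria show essentially no labeling in diluted supernatant alone, which is why it is mixed 1:1 with reduced BHI, and some gut taxa grow without labeling even in culture. This procedure uses one strain in a broth where nearly all its growing cells label. The ordinary reading therefore applies, and the medium needs no change.

1. Withdraw two equal portions at each sampling time, keeping them in their own broth at the flask's temperature and aeration. This preserves the growth state that you want to measure.

2. Give one portion the standard EdU pulse and leave the other without EdU. Use the same dose and duration throughout, so that differences between samples reflect the culture.

3. Fix both portions in 40% ethanol as soon as the pulse ends. Prompt fixation gives every sample the same labeling window.

4. Wash out the fixative, click both portions with 5 µM far-red fluorescent azide, and wash again. The control must receive the dye too, because it measures fluorescence that does not come from EdU.

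5. Counterstain with SYBR Green and gate on DNA-stained cells. This keeps unstained debris from being counted as nonreplicating bacteria.

6. Set the positive gate using the clicked no-EdU portion, and acquire equal cell numbers from both tubes. Matching the counts allows direct subtraction of background.

7. Subtract background events from positive events and divide by all DNA-stained cells. The result is the share that made DNA during the pulse.

8. Subtract that share from one and plot the remainder against sampling time. Because growing cells of this strain label reliably, the remainder estimates the nonreplicating share. It does not say whether those cells are alive.

Report the unlabeled cells as not replicating during the pulse, and continue with the usual broth.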